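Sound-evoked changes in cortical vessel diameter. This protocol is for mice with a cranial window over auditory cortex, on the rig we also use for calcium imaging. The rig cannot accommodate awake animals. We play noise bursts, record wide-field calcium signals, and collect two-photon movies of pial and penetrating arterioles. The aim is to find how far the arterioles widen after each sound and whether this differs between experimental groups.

1. **Omit chlorprothixene, even as premedication.** This common imaging sedative can nearly abolish dilation while wide-field calcium looks normal, hiding group differences. Longer sounds do not rescue the response.
2. **Induce briefly, then hold every group at about 1% isoflurane.** Dilation is delayed but preserved or enhanced. Above roughly 1.5% it reportedly shrinks, probably because vessels are already dilated.
3. **Wait for resting diameter to stabilise,** since drift distorts the baseline.
4. **Identify arterioles in responsive cortex,** using dual-wavelength intrinsic imaging. Match size and depth across groups, because both affect timing.
5. **Start with 2 seconds of 80 dB white noise.** Choose the peak window and trial spacing from anaesthetised pilots, because awake timings may miss the peak.
6. **Calculate 100 × (peak diameter − baseline diameter) / baseline diameter** from trial averages. Report baseline diameter, onset time and peak time too.
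7. **Confirm that control dilation clearly exceeds fluctuations in silent trials.** The drug evidence is limited and results vary between labs, so check on this rig.

Questions about normal neurovascular coupling are better answered on an awake rig.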